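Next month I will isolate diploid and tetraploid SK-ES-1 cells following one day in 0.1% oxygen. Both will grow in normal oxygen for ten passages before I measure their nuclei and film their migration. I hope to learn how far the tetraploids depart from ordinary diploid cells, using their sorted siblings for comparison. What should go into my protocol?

Add diploids and tetraploids sorted from cells that have never been hypoxic. The sibling diploids will look normal initially, but in this line their nuclei enlarge to resemble the exposed tetraploids' after 6–10 passages, so your comparison would hide the change in both. The cause is unidentified, and unexposed diploids do not do this.

Measure nuclear area in every fraction after the sort and again before filming, checking each against its earlier self. Confirm that the passage-ten unexposed diploids have held their size, and make them your reference.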